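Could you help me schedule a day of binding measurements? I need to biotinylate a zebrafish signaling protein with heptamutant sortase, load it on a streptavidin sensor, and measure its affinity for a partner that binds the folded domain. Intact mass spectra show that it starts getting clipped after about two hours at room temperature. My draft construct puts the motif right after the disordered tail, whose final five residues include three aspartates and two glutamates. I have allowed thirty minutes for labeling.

Sortase conversion depends on the residues just before the motif as well as on their accessibility. Your five acidic residues could keep the reaction unfinished well beyond the protein's useful lifetime, so the schedule depends on revising the construct.

Put a ten-residue glycine-serine spacer ahead of the motif and keep the usual glycine behind it. That makes thirty minutes a plausible target. A lone glycine would stay closer to native, but needs something like four hours, which you cannot spare.

Rehearse at room temperature with your biotin peptide at its working concentration, taking half-hourly samples for up to four hours to see both ligation and clipping. This matters because the timings are thinly supported and assume a roughly 200-fold excess of partner. In each deconvoluted spectrum, divide the product area by the combined areas of product, substrate and hydrolyzed protein, grouping solvent adducts with their parents. Track clipped forms separately.

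On the day, stop at the product plateau, remove enzyme and free biotin peptide, and load promptly. Confirm in a solution assay that the modified protein binds like the native one before reporting its affinity.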